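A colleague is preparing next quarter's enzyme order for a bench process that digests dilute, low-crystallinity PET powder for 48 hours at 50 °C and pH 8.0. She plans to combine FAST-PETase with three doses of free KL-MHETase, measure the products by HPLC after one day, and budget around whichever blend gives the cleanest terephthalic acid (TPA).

That could buy the wrong blend. KL-MHETase improves purity but lowers conversion at 24 hours, while an intermediate dose leads by 48. Results differ between labs, so check before ordering. At fixed FAST-PETase, run triplicates with no KL-MHETase and with molar ratios to FAST-PETase of 1:3 and 1:1, sampling at both times. Calculate conversion as 192.2 g/mol times the summed moles of TPA and its esters MHET and BHET, divided by starting grams of PET. Order whichever recipe converts most at 48 hours, even if that is FAST-PETase alone.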